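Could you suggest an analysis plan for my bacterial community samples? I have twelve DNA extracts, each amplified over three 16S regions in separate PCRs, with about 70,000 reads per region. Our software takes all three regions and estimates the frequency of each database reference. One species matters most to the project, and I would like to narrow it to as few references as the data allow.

Plan on four whole-community reconstructions per extract: one from each region alone and one from all three, with identical settings.

The combined run may not give your shortest list. The software fits read counts, expecting a reference to contribute equally wherever it amplifies. When PCR favors one region, it can absorb the surplus by adding references predicted to amplify only there. Sequencing errors bring in close relatives too. Combining helps on average, but a sizable minority of species can be better resolved by one region.

1. In each run, gather every group of indistinguishable references assigned to your species, including small groups.
2. Split each group's frequency equally among its members, then rescale these shares to sum to one within the species.
3. From these proportions p, calculate ambiguity = exp(−Σ p ln p), the effective number of candidates.
4. Report all four values and provisionally adopt the list with the lowest.

Picking the narrowest run is not a validated rule, so check its candidates against the other regions' reads and, if possible, an isolate's full-length Sanger sequence.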